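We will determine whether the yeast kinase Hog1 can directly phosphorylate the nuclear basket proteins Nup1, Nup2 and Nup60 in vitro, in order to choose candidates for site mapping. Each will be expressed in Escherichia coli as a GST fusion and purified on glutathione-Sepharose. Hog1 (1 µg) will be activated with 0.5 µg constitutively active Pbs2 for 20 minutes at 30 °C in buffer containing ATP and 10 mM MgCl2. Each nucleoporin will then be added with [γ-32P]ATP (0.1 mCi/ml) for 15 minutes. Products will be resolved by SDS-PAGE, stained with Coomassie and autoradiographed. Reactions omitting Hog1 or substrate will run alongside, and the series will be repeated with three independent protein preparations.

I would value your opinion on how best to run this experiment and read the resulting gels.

The question is whether purified Hog1 can transfer phosphate to each nucleoporin, and bacterial substrates suit it well because they carry no yeast kinases. The reaction omitting Hog1 should retain Pbs2, so that it tests for labelling by the upstream kinase or a contaminant.

One concern is that a microgram of activated kinase might label any GST fusion. Hog1, however, prefers accessible serine or threonine followed by proline, and folded GST is generally a poor MAP kinase substrate. Tag labelling would have to rival the fusion's signal to mislead, which is unlikely for a strong band. An equimolar GST lane is a cheap confirmation. Permissive phosphorylation of disordered nucleoporin regions remains possible, but that is still direct phosphorylation in vitro, and physiological relevance belongs to the later work.

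Band assignment needs some care because Hog1 and Pbs2 can themselves become labelled. The fusions should be roughly 85 kDa for Nup60, 105 kDa for Nup2 and 140 kDa for Nup1, although they may migrate more slowly. The first two could lie near the kinases, particularly if those are tagged. The reaction omitting substrate identifies this background, and a well-resolved gel of about 7–8% should help separate it, with a higher percentage needed to retain free GST.

The experiment can go ahead as designed, with similar molar amounts of substrate and the same unlabelled ATP concentration throughout, roughly 50–100 µM. A positive is a radioactive band that aligns with the Coomassie-stained fusion, requires both Hog1 and substrate, and recurs across the three preparations. Smaller substrate-dependent bands are probably breakdown products. Intensities should be judged against the amount of intact protein, and a negative is informative when another substrate confirms kinase activity. Each nucleoporin meeting these criteria is a direct in vitro substrate and a sound candidate for mapping, starting with its Ser-Pro and Thr-Pro sites.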